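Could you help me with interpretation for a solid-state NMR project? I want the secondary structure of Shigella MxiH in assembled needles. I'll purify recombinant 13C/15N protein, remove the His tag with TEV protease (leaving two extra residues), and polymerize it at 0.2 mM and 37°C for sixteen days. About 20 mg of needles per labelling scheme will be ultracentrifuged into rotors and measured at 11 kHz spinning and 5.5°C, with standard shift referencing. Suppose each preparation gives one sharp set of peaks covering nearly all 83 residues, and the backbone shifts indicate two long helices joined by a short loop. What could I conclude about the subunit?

Backbone chemical shifts are reliable reporters of local conformation. Runs of Cα and carbonyl shifts above random-coil values, with Cβ shifts slightly below, identify helices, and a break in that pattern locates a loop. With nearly all 83 residues observed, you can map these along almost the whole chain.

Sixteen days of polymerization in vitro could conceivably produce several needle forms, so it is worth asking whether you are seeing an average of different structures. Your spectra answer that. Subunits locked in different conformations contribute separate signals, giving doubled peaks or broad lines, and they cannot average by exchanging rapidly between solid filaments. You instead have one sharp set, reproduced in each preparation. A minor form, perhaps below roughly a tenth of the material, could escape detection, but it would not alter the shifts or structure assigned to the dominant form.

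To set the boundaries, plot the Cα minus Cβ secondary shifts against residue number and obtain backbone torsion angles with TALOS-N, numbering by the native sequence so that the two extra residues are excluded. How the helices pack against each other and neighbouring subunits is a further question for distance restraints.

You can conclude that MxiH in your assembled needles adopts one well-ordered, reproducible conformation, with essentially equivalent subunits, each consisting of two long α-helices joined by a short loop.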